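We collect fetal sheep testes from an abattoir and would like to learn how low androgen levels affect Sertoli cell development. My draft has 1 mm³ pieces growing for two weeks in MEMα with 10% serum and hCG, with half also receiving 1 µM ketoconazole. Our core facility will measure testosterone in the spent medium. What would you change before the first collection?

Take hCG out of the shared medium. It can mask ketoconazole's effect, probably by driving steroid production hard enough to offset a partial block, so your treated pieces might never become deficient. Human fetal testis makes enough testosterone without it to reveal inhibition. The masking evidence is thin, laboratories disagree, and sheep may differ, so start with a pilot.

1. Split each fetus among vehicle, 1 µM ketoconazole, 1 IU/mL hCG, and both agents, all in 0.1% DMSO. The hCG-only arm tests responsiveness, while the combination tests masking.
2. Replace all medium every 48 hours and pool it by fragment for 14 days.
3. Measure testosterone and androstenedione by LC-MS/MS, confirming that unstimulated controls are comfortably quantifiable.
4. Calculate suppression as 100 × (1 − treated/mean control), matching both fetus and hCG condition.
5. If suppression is weak without hCG, try a dose series while monitoring cord structure, cleaved PARP and BrdU.

Interpret Sertoli outcomes only after androgens have demonstrably fallen. Restore hCG to the main comparison only if you need it and suppression survives it.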